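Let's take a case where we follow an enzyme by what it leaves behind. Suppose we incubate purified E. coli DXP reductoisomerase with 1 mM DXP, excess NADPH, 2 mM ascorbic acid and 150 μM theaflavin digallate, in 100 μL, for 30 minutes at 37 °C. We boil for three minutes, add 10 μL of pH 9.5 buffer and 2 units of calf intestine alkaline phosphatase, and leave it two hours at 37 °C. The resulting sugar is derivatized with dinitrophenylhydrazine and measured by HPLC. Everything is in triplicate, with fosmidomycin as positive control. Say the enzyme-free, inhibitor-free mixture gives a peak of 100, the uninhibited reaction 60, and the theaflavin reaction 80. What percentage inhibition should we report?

We should report 50% inhibition at 150 μM theaflavin digallate. The peak measures the DXP left over, so enzyme activity is the fall from the enzyme-free value. The uninhibited enzyme consumes 100 − 60 = 40 units, and the treated enzyme consumes 100 − 80 = 20. Inhibition is therefore (1 − 20/40) × 100 = 50%.

We might wonder whether theaflavin carried into the second step also inhibits the phosphatase. However, 2 units can nominally process about 2 μmol per minute, and we have at most 0.1 μmol of DXP and two hours to convert it. Even allowing for suboptimal conditions and competing phosphate groups from the cofactor, the phosphatase would have to be almost completely blocked to matter. Incomplete conversion would also shrink the peak, so it could not create the rise we see.

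With at least 0.6 mM DXP remaining and NADPH in excess, consumption is a reasonable measure of rate. We give the result as 50% under these assay conditions, with the spread from our triplicates.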